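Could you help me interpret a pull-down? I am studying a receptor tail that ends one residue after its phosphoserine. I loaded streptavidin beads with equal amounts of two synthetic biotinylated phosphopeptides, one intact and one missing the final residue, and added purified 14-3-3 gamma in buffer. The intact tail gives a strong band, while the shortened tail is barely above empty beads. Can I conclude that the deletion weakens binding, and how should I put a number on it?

Yes, you can. A faint band from this sort of deletion misleads when a cell or lysate has to supply and maintain the phosphate. The last residue can help the kinase as well as 14-3-3, so poor phosphorylation and moderately weaker binding combine to resemble a knockout. Your phosphates were installed during synthesis, and your purified system contains nothing to remove them. With equal loading, the difference between the bands reflects binding.

Go straight to an ordinary solution titration. Obtain fluorescent versions of both phosphopeptides and an unphosphorylated control. Hold each at about 10 nM, and measure polarisation with gamma from 1 nM to about 100 µM. Fit signal = baseline + amplitude × P/(Kd + P), where P is the gamma concentration, then repeat with more points around each fitted Kd.

Report the ratio of the two fitted constants, or a lower bound if the mutant curve never approaches a plateau. Do not calculate that ratio from the bands, because washing makes a pull-down a coarse threshold test.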